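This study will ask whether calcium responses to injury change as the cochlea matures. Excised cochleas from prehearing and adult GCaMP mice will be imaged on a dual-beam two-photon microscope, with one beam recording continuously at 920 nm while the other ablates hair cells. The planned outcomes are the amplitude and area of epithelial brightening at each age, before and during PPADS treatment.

At each age, we will also ablate cochleas from several indicator-negative littermates, matching turn, depth, power, gain, lesion size and drug schedule. Such tissue can produce minute-long, PPADS-sensitive brightening, so neither duration nor blockade identifies calcium. Its magnitude is poorly characterised and may vary with age. We will compare background-subtracted ΔF = F − F₀ between genotypes, taking F₀ from the 30 seconds preceding ablation. Only responses that follow GCaMP-expressing cells and clearly exceed age-matched negatives will count as calcium, and drug effects must likewise exceed those in negatives.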